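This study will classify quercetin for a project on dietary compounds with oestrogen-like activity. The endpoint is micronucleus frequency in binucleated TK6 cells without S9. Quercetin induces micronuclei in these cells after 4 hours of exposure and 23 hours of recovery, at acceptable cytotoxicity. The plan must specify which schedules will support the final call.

Most analysts would start with the standard short and 23-hour exposures, and that is correct here. An additional 48-hour exposure matters for oestradiol, which both standard schedules miss in TK6 cells, or for a negative compound with specific signs of a delayed response. Quercetin already responds after 4 hours, so there is no negative to question.

We will compare each concentration with its concurrent vehicle control, test for a trend, and require relative population doubling above about 50%. A reproducible, concentration-related increase will be classified as positive, with no longer arm.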